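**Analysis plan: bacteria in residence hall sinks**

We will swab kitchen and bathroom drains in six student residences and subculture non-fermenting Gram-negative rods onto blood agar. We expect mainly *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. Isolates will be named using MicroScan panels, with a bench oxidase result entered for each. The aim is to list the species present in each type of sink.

First, we will compare two manufacturers' oxidase products on at least ten confirmed *S. maltophilia* isolates alongside the standard controls. Those controls alone miss product-dependent positives in this species, and one positive entry can make MicroScan name another non-fermenter. The product that reads these isolates as negative while detecting the positive control will decide disagreements. Survey positives will be checked with the other product, retained if both agree, and otherwise recalculated using the deciding reading and unchanged wells. Because supporting evidence is limited, we will report how often the products disagree.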